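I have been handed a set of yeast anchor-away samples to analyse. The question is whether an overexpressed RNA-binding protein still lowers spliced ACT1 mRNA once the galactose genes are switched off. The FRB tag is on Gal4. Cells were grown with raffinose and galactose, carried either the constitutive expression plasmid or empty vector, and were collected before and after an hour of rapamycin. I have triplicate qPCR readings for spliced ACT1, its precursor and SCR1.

My first question is what the rapamycin removes. If it were Mex67, mRNA would be trapped in the nucleus, where the exosome could deplete the control and conceal repression. I would then want an rrp6Δ background and a harvest with plenty of spliced RNA left. That advice is extrapolated from temperature-sensitive cells, and labs report mixed outcomes, so I would have to check that the deletion really restored my target.

Here the anchored protein is Gal4, a transcriptional activator. Removing it leaves mRNA export running, so I have no reason to rebuild the strain.

I will confirm that the readings fall within the standard curves, then divide spliced ACT1 by SCR1 to get S for each culture. Repression is 1 − S(overexpression)/S(empty vector), using samples collected at the same time. I will calculate it before and after rapamycin, since the regulator was present throughout, and report both values with their replicate variation. The precursor gets its own normalised plot. These samples can answer the question as they stand.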